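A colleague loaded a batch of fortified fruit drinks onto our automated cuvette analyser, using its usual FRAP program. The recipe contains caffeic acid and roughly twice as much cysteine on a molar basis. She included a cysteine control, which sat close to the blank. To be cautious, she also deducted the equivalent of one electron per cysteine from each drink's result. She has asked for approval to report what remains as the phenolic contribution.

These results need rerunning. Despite its quiet control, cysteine at this ratio can approximately double a phenol's FRAP response, and with caffeic acid the inflation can approach fivefold. A one-electron deduction is unlikely to cover that assay error.

She should mask the cysteine with 2.5 molar equivalents of mercury(II) acetate before reagent addition, collecting the highly toxic effluent as hazardous waste. Since evidence beyond pure compounds is thin, she should verify on this analyser that a masked mixture reads like caffeic acid alone. If total capacity would serve instead, CUPRAC sums both contributions reliably.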